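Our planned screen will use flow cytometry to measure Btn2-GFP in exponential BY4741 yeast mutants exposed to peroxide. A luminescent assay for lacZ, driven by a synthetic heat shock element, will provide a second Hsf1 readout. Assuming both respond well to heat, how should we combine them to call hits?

Each signal reflects protein made from a different promoter, and peroxide can raise lacZ while Btn2-GFP stays nearly flat. The fraction of responses passing both assays cannot exceed the fraction passing the less responsive one. Requiring both could therefore discard almost everything, however well heat works.

Because results vary between labs, first compare both reporters in three exponential wild-type cultures, using mock, heat and two peroxide doses, sampled early and late. Require agreement if both detect peroxide under identical conditions. Otherwise, call candidates with the responder and test their Hsf1 dependence separately.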